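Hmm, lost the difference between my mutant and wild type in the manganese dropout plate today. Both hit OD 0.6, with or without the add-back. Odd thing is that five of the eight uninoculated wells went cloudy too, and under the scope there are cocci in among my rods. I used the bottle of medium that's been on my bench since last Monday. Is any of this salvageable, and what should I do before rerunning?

The plate is contaminated, most likely from that bottle, so the comparison isn't salvageable. It says nothing against your earlier phenotype.

1. Discard the plate and bottle, keeping a sample to incubate and streak on rich agar. If that stays sterile, suspect the wash buffer, supplements or plate handling.
2. Restreak both strains from frozen stocks, and check single colonies under the microscope.
3. Make fresh medium and manganese stock in plastic, filter sterilise, and refrigerate in single-use aliquots. Incubate one aliquot for 48 hours while your strains grow.
4. Wash the inocula twice in dropout medium and rerun, scattering blanks with and without manganese across the plate.

If the blanks stay clear and the cultures are pure but the difference is still missing, check for manganese carryover.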